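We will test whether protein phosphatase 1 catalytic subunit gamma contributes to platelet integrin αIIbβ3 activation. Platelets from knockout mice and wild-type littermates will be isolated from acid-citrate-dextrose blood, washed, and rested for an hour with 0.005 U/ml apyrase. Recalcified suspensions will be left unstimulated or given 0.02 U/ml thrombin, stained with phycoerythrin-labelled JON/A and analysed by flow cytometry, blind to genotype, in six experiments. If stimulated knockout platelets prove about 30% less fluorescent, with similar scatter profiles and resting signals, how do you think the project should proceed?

JON/A preferentially binds activated mouse αIIbβ3, so my first thought is that less fluorescence means fewer active receptors. The question is whether a smaller fraction has switched on, or whether the knockout simply has fewer receptors on its surface.

Similar resting signals don't settle that, because JON/A binds resting integrin poorly. To explain the whole result, though, knockout platelets would need about 30% less surface integrin after stimulation. Similar scatter argues against smaller platelets, and I have no particular reason to expect loss of this signalling enzyme to cut production of such an abundant receptor by nearly a third. Thrombin also brings internal integrin to the surface, but that pool is a minority of the total, so its delivery would have to fail almost completely. Reduced activation is the likelier explanation, and receptor number is easy to measure in the next experiments.

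I also wonder whether washing could have preactivated or desensitized one genotype. The platelets are handled alike, rested with apyrase to protect their ADP responses, and show matching baselines and scatter, so I see little support for that. The low thrombin dose is a sensible place to reveal a modest signalling defect, although stronger stimulation may overcome it.

I would proceed on the reading that the gamma subunit contributes to thrombin-induced αIIbβ3 activation without being essential for it. Next I would measure soluble fibrinogen binding and aggregation across a thrombin dose range, including an activation-independent CD41 or CD61 stain on resting and stimulated platelets, which I expect to be similar between genotypes. Comparing a PAR4 peptide with ADP and a GPVI agonist would show whether the defect is specific to thrombin signalling, and P-selectin would show whether secretion is affected too. If the functional defect holds, I would move on to thrombus formation under flow or in vivo.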